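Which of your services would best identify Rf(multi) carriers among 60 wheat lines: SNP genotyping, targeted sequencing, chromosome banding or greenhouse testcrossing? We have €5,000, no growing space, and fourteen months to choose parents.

Greenhouse testcrossing is the best choice. It shows whether each line actually restores fertility, needs no space at your end, and fits your deadline. Allow about nine to ten months for spring wheats, plus four to five for any backcrosses, which only just fits. Winter types need six to eight weeks of vernalization in each generation, so they would have to start straight away and stop at the F1.

I would organize the job like this:

1. Send about 30 seeds per line, with pedigrees, growth habit and approximate heading dates so that sowings can be staggered.
2. Screen first with inexpensive markers for rye 1RS and wheat 1BS. Rf(multi) lies on 1BS, so lines fixed for the 1RS.1BL translocation lack it and can be set aside as likely maintainers.
3. Cross each remaining line onto two or three heads of a male-sterile tester with Aegilops kotschyi cytoplasm, ideally the female you intend to use.
4. Grow six to eight F1 plants per cross, alongside the sterile tester and a Chinese Spring testcross as the restoring control.
5. Bag two or three heads per plant before flowering and count seeds per spikelet. Set close to the control indicates a carrier, and intermediate lines should be treated as partial restorers. Almost none is inconclusive, because a carrier can give a sterile F1 yet restore normally after one backcross.
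6. If you want such a line resolved, pollinate spare heads of its nonshedding F1 with the tester's maintainer and score the progeny that inherit its 1BS.

Get a quote for all 60 before committing, since your budget allows about €83 per line. If it comes in too high even after the marker screen, testcross your best agronomic candidates and keep the replication.

The other services answer narrower questions. SNP genotyping is best for following a proven restorer's segment through later crosses, but unrelated lines can share markers and differ in restoration. Targeted sequencing is hard to interpret because the region contains many similar genes. Banding reveals the rye translocation but cannot distinguish working and inactive alleles.

Expect most lines with a normal 1BS to restore to some degree. A testcross does not prove that Rf(multi) alone is responsible, but it does rank restoration strength on that female, which matters most when choosing parents.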